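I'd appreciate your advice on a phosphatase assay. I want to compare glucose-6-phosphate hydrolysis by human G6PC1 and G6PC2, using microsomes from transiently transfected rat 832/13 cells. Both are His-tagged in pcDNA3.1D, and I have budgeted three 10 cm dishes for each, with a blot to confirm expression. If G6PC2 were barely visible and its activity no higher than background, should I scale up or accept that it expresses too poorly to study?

Move both inserts into pJPA5, with the same tags, before you grow any dishes. You should expect weak G6PC2 from pcDNA3.1D, which limits it far more than G6PC1 in these cells. In pJPA5, G6PC1 gains modestly and G6PC2 gains enough to roughly catch up, and its activity becomes detectable in microsomes. Scaling up your current construct would just give you more membranes that are equally poor in G6PC2.

Transfect the two new plasmids in parallel. Add empty-vector dishes for background, and a catalytically dead mutant that accumulates normally to show that the added hydrolysis requires a working enzyme.

Blot dilutions of the very microsomes you will assay, and match the samples by measured enzyme level. Then subtract the empty-vector rate from each reading. Expect G6PC1 to be far more active even at similar abundance, so choose incubation times that keep its reaction linear while letting you measure G6PC2.

Keep G6PC2 in the project, and report the background-corrected rates from the matched pJPA5 microsomes as your comparison of the enzymes.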